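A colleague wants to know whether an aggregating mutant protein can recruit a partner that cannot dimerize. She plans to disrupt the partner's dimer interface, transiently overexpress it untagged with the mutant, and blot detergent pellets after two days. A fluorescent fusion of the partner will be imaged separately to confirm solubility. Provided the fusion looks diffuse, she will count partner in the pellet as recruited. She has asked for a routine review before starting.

Fractionate the exact untagged partner by itself before interpreting any co-expression. Run it beside wild type and an aggregating standard, using the intended cells, DNA dose, harvest time and detergent, and compare pellet-to-supernatant ratios over three repeats.

SOD1 shows why this matters. Its overexpressed F50E/G51E monomer becomes about as insoluble as the disease mutant A4V by 48 hours, presumably through losing its dimer contacts. Yet fluorescent fusions of the human monomer look soluble. Other engineered monomers need not behave this way, but a diffuse image would not reveal it if hers did.

If her partner's baseline is near wild type and rises with the mutant at matched total DNA, she can report induced insolubility. If the baseline is high, she should try lower expression and repeat the comparison to see whether anything has been gained.

Should she keep a partner that pellets heavily, she must measure it with and without the mutant at 24 and 48 hours. Subtracting a fixed background is unsound. Human SOD1 monomer and G85R, for example, each yield less insoluble protein when co-expressed for 24 hours, although both pellet at 48.

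Calling such a partner recruited also requires independent evidence of association. She could express fluorescent fusions, apply 0.1% saponin for 30 minutes before fixation, and look for partner retained in mutant inclusions. That approach agrees only in part with pelleting, and she should not assume it is the truer measure. Each fusion must also be expressed alone, and the tags swapped. Mouse G86R inclusions capture RFP-tagged human SOD1 monomer but hold the YFP version weakly, and any similar dependence on the tag would leave her result inconclusive.

I recommend replacing the imaging check with the partner-alone fractionation, and starting co-expression once that baseline is in hand.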